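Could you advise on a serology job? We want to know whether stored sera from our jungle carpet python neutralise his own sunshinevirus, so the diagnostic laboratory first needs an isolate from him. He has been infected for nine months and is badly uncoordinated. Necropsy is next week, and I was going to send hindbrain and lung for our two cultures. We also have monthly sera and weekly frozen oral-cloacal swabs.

Change both specimens, or you may have no isolate to test those sera against. This late, brain and lung are unlikely to yield virus, however abnormal they look. Shedding persists but varies, so measure the whole swab archive by qPCR and submit the highest-load sample, even if it is months old. Have it clarified, passed through a 0.45 µm filter and cultured with antibacterial and antifungal agents. Send pooled liver and kidney as the second specimen. The evidence is limited, so keep another strong swab frozen in case both fail.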